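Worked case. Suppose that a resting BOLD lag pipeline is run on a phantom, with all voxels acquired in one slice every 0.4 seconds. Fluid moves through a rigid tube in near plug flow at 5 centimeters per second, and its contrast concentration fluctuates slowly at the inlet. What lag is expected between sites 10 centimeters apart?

Acquisition order cannot bias the answer, since both sites share one slice. The calculation does equate delay with travel, which is risky wherever each site generates its own sluggish response. In cortex, uneven hemodynamic response timing probably outweighs blood transit: synchronous triggers can give similar lags, as can network signals that survive global regression. Reports conflict, so that needs checking in any brain dataset.

This explanation requires vessels that react, however, and a rigid tube has none. Its signal changes when different fluid arrives.

Divide distance by speed to predict a lag of 2 seconds. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, cross-correlate the two sites, and read the peak shift as transit time.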